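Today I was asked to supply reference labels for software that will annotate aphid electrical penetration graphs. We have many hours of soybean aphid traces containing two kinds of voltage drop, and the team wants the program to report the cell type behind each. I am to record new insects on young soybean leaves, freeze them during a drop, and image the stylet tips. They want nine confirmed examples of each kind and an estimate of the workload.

Every label will depend on the stylets staying where they were when the trace stopped. My instinct is to aim the liquid nitrogen at the aphid, but the flow would probably carry it off, stylets included. I would then have a trace with no cell to match it to.

I therefore need a mount that turns the leaf and tether as one piece. I will let each aphid grip, rotate it to the bottom, check the signal, and pour on the bare top surface during the drop. Powdered dry ice goes on straight away, followed by transfer to 95% ethanol at the same temperature.

I should still expect just one freeze in two or three to retain stylets. Eighteen examples therefore mean 36 to 54 freezes before dissection losses. I will search leaves without bodies too, and withhold labels wherever the drop ended early or the cell is unclear.

That yield reflects experience on melon, and the gain from shielding was never measured. I will try a small soybean batch before promising a date.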